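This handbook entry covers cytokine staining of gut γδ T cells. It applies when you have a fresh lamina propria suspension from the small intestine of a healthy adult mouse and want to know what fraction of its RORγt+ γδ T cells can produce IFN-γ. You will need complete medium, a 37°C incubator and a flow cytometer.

1. Prime with mouse IL-23 (40 ng/mL) for 3 hours without a transport inhibitor. Unprimed cells show almost no IFN-γ, and IL-12 reveals fewer producers, chiefly missing those that also make IL-17A.
2. Add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for 3.5 hours to drive and trap cytokine production.
3. Stain both cytokines and count all IFN-γ+ cells in your gate, subtracting the monensin-only percentage to remove background.
4. Compare a parallel well primed with IL-12 (20 ng/mL), because evidence for the size of the gap is limited.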